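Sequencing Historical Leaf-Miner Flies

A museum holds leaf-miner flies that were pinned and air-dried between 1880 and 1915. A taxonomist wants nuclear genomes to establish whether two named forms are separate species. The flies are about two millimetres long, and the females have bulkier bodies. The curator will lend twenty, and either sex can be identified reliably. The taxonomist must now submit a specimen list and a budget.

Request males first. Choosing the bulkiest flies assumes that starting tissue limits success, but in tiny dried insects preservation appears to matter more. Larger bodies may decay longer before drying, and good storage cannot reverse that damage. A fly weighing only 1 mg in life can furnish a good genome over a century later.

Estimate weak libraries by multiplying each sex's count by its weak fraction and adding the products. Provisionally use one tenth for males and one third to one half for females. Twenty males imply two weak libraries, whereas twenty females imply seven to ten. If females must be included, give them most of the reserve.

These allowances rest on limited Drosophila evidence, the drying explanation is untested, and laboratories report mixed outcomes. Check whether leaf miners follow the pattern by sequencing shallowly, including a few females, and comparing insert length, mapped fraction and duplication between sexes from the same collection. Revise the allocation accordingly. After full sequencing, top up genomes under 10× depth or 80% breadth wherever unique molecules remain.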